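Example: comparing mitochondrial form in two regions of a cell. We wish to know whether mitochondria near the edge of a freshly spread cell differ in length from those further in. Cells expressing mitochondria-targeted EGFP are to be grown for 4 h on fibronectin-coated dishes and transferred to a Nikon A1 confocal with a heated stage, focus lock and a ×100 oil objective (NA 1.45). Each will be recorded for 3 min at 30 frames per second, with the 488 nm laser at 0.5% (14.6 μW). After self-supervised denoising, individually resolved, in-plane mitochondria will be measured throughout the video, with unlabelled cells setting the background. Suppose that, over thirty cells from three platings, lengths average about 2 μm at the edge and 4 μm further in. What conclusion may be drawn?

My first thought is the light, since three minutes at this rate is 5,400 frames. Bleaching could break a dim tubule into apparent fragments, especially after denoising. But 14.6 μW for 180 seconds is about 2.6 mJ, or roughly 100 J/cm² over a field 50 μm across, which I would expect to cause only modest EGFP fading. Both regions are scanned alike, and to halve the apparent length, peripheral mitochondria would have to fade selectively almost to background. That seems unlikely, as does light-induced fission confined to the edge. Comparing the first and last seconds of the existing videos would reveal either.

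I also wonder about geometry, because the edge is thin and the interior is thicker and more crowded. Overlapping mitochondria could be read as one long one, but measuring only individually resolved objects, with movement helping to separate neighbours, largely prevents that. Tubules leaving the focal plane, and the exclusion of tangled networks, would mostly shorten the interior average and so understate the difference. Both lengths are also far above the roughly 0.2 μm resolution, so blur cannot supply a 2 μm gap.

I would conclude that, in these cells after four hours of spreading on fibronectin, individually resolvable mitochondria near the edge are about half as long as those further in. That is a sound description of a regional difference in form. It does not tell me whether the cause is more fission, less fusion or preferential transport of short mitochondria outwards.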